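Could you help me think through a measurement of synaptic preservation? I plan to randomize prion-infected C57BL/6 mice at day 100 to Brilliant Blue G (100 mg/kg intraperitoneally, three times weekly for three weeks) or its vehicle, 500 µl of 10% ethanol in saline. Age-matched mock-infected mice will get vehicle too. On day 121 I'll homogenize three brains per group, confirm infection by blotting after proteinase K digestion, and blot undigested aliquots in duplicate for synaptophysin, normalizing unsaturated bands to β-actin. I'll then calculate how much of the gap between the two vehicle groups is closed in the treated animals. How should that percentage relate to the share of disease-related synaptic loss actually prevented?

If I imagine this percentage being wrong despite tidy blots, I look first at the reference band. Prion disease causes gliosis, glia contain β-actin, and Brilliant Blue G could dampen gliosis by blocking P2X7. That could raise the normalized signal without saving a synapse. As a rough illustration, if synaptophysin fell by 30% and actin rose by 10%, halving the actin rise would close about 8% of the gap. That could explain a marginal benefit, but a substantial false rescue would need an actin shift large enough to see against a total-protein stain.

I also wonder about the dye itself, since it is Coomassie and absorbs where common protein assays are read. However, the amount reaching the brain is greatly diluted in the assay, and actin normalization corrects a resulting loading error, so I would dismiss this.

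Then I consider timing. Some synapses will probably be gone by day 100, and none of the day 121 groups reveals how many. If half the final deficit were already present, stopping all further loss would close only half the gap. That would still correctly describe the share of total loss prevented. A day 100 group is needed only to express protection against the loss occurring during treatment.

I would therefore expect the percentage to approximate the share of cumulative loss prevented by day 121, with no large built-in bias, provided the vehicle groups are clearly separated. I would report it as preservation of whole-brain synaptophysin, since it averages across regions and measures synapses indirectly.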